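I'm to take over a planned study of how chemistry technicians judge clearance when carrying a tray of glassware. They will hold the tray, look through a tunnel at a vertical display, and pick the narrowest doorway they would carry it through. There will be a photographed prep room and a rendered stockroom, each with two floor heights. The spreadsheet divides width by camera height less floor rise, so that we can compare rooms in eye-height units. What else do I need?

That divisor assumes the technicians will feel level with the vanishing point. With this apparatus they could feel well above or below it, differently in each room, and perceived eye level rides up with the floor. I can't patch that with a constant, so I need a value per technician, room and floor.

I'll add a block after the choices, with tray, stance and display unchanged and the doorway at 90 cm. They'll slide a thin horizontal line to eye level eight times per condition, starting four times from the top and four from the bottom. I'll randomize rooms and include a blank screen to catch general bias.

The spreadsheet needs h, the mean setting's screen height above that condition's threshold. Multiplying by simulated doorway distance over screen distance gives subjective eye height. I'll log the vanishing-point offset separately.

I can't assume tray clearance scales to this height; I'd need a clearly steadier ratio to argue that. If both ratios move, I'll inspect other size cues. I'll book the extra time and report both, compared within technicians with confidence intervals.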